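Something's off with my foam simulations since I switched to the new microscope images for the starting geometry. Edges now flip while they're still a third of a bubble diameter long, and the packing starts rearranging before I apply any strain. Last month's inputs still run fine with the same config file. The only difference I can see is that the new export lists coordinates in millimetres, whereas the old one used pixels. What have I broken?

Almost certainly it's the units. Your config probably sets the edge flip (T1) threshold as an absolute length, chosen for pixels. In millimetres the bubbles are numerically much smaller, so healthy edges fall below it and flip during the initial relaxation.

Divide the new coordinates by the image's millimetres per pixel and rerun at zero strain. If magnification or binning also changed, rescale so the mean bubble diameter matches last month's instead. To confirm the cause, divide the config threshold by the mean diameter in millimetres, which should give about a third.

Rescaling is safer than changing only the threshold, because mesh lengths, step sizes and tolerances may carry units too. Any separately imported target areas need the factor squared.

If it still rearranges afterwards:

- Check that target areas come from the new image, since mismatched ones force bubbles to grow or shrink.
- Overlay the network on the image and look for spurious short edges or duplicate vertices. Re-export with more decimal places if rounding has merged points.

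A few flips of very short edges are normal when an experimental geometry first relaxes, so start counting after that. To prevent a repeat, normalise lengths by mean bubble diameter on import and express the config in those units.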